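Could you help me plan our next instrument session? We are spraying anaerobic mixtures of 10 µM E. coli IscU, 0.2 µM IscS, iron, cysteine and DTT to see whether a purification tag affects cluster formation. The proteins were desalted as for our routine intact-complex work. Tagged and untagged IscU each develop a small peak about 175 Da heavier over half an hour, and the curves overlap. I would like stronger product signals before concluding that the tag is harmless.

Weak, overlapping curves can arise when both scaffolds are waiting for sulfur from a sluggish enzyme. Routine desalting usually leaves proteins in ammonium acetate, where you should expect roughly a quarter of normal IscS desulfurase activity. The effect on assembly may differ, but it could conceal a tag effect. Extra IscS is a poor cure because it piles up +32 Da sulfur adducts.

Keep your concentrations, make sure both scaffolds are similarly free of zinc, and move everything into oxygen-free 200 mM ammonium formate at pH 8.0.

Your next session should be at the spectrophotometer, since some inhibition remains even in formate. Record anaerobic assembly at 456 nm for both constructs, with parallel reactions in 50 mM Tris, 150 mM NaCl, pH 8.0. The formate-to-Tris ratio of initial slopes shows what the spray buffer costs each construct.

Afterward, repeat the infusions in formate and check that cluster-bound signal divided by total IscU signal follows the absorbance. Conclude that the tag leaves assembly unchanged only if the constructs agree in both buffers.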